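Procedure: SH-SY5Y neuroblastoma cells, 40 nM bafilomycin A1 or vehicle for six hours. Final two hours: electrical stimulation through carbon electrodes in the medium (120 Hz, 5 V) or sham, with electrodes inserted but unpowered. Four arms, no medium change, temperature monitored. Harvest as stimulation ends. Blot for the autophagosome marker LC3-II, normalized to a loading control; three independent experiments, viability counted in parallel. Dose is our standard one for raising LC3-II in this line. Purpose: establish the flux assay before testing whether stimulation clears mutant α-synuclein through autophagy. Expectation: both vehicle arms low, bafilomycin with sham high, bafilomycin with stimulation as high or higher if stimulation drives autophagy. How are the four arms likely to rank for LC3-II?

I start with how LC3-II gets into the lysate. It forms on autophagosome membranes and is normally recycled or degraded in lysosomes. Bafilomycin blocks the degradation, and this dose is established in the line, so I expect a substantial store of LC3-II-positive vesicles by the time stimulation starts at four hours.

Could the electrodes undo the block? Carbon might adsorb the drug, but the sham shares that. Electrolysis at 5 V might damage it, but bafilomycin binds tightly and has had four hours to act, so I doubt lysosomes would recover quickly. Heating is monitored, and substantial cell death should show in the viability counts.

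The expectation of "as high or higher" also assumes that undegraded LC3-II stays in the cells. I can't assume that. Bafilomycin favours secretion from stalled autophagic and endolysosomal compartments, which can fuse with the plasma membrane and release their contents. That fusion is promoted by calcium, and these are neuron-like cells with voltage-gated calcium channels, being stimulated for two hours. LC3-II on the internal vesicles would leave for the medium, which the cell blot never samples. Neither viability nor the loading control would reveal the loss.

Could extra formation outweigh it? Possibly, but stimulation has only two hours to add LC3-II, while release can draw on everything accumulated over six. I therefore lean towards a net fall, although neither rate has been measured here. The vehicle arms have little stored, so they should change much less. A fall could then be misread as reduced autophagy, and later α-synuclein loss could be mistaken for degradation when it was export.

My expected ranking is bafilomycin with sham highest, bafilomycin with stimulation lower, and both vehicle arms low and close together. I would run the four arms, but keep the medium at harvest, clear it of cells and debris, and blot its vesicle pellet for LC3-II alongside the lysates before interpreting any difference as flux.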